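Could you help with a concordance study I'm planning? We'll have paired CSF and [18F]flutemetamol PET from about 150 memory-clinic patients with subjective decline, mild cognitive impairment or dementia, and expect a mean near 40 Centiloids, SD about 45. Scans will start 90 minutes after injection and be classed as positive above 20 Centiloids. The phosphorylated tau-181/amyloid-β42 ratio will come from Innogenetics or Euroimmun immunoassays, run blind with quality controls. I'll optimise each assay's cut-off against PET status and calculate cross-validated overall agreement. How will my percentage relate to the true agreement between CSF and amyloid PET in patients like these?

Let's first ask whether choosing 20 rather than 30 Centiloids matters. A mean of 40 with an SD of 45 in a memory clinic usually reflects a negative cluster near zero and a broad positive one. Roughly 5–10% of patients might lie between the thresholds. Moving the line would shift our CSF cut-offs somewhat, but some borderline patients would become concordant and others discordant, so net agreement would probably move only a few points.

Next, what differs besides amyloid? The two immunoassays have different calibrations, and their biases needn't cancel in a ratio. However, we fit a separate cut-off for each, which absorbs scale differences. On the PET side, 90 minutes is the standard flutemetamol start time, so the usual Centiloid conversion applies.

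Finally, optimising against PET would flatter us if we scored the same patients we fitted. Cross-validation deals with that, provided we reselect the cut-offs within each training fold.

So our percentage should be an approximately unbiased estimate of true agreement in similar patients, for these assays and PET positivity above 20 Centiloids. If it comes out near 90%, the 95% interval will be roughly five points either way with 150 patients, and wider for each assay's subset.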